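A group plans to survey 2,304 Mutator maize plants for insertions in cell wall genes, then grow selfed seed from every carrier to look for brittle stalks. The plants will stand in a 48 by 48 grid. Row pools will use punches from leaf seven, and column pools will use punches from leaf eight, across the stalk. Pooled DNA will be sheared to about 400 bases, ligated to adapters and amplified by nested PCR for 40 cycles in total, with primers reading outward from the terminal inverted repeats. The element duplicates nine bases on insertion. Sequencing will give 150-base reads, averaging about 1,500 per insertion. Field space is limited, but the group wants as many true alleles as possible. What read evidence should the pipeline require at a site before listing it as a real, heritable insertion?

The tempting rule is to demand reads from both ends of the element, overlapping by nine bases. That is strong evidence of transposition, but somatic insertions make the same duplication, so it cannot establish heritability. A true allele can also lose one flank to repetitive sequence, poor amplification, a divergent terminal repeat or an adjacent deletion. Averaging 1,500 reads will not rescue an end that cannot amplify or map.

Your sampling provides the better test. Leaves seven and eight lie on opposite sides of the stalk, so a late somatic sector should rarely reach both, whereas an inherited insertion will. An early sector could span them, leaving a small risk that only progeny can resolve.

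Would accepting one flank admit artifacts? Ligation or PCR chimeras could become abundant after 40 cycles, but should hardly ever recur at the same base in independently prepared row and column pools. Mispriming can recur, but should lack the element's terminal bases beyond the primer. Index misassignment and coincident somatic insertions could create intersections, but usually weak ones.

Raw counts can mislead because one molecule may yield hundreds of reads. Distinct shear points, obtained from paired reads or adapter junctions, better reflect independent templates.

I would therefore list a site when the same uniquely mapped insertion, with the expected terminal repeat sequence, appears in both a row and a column pool, well above its background in other pools. Start with at least three distinct shear points per pool, and tune that cutoff against known inherited insertions. Accept either flank, treating the nine-base duplication as support rather than a requirement. Retain sites shared by several rows and columns as probable parental alleles whose carriers need resolving.

I expect most calls to transmit, and am fairly confident in the rule, though less so in the cutoff. Before committing field space, confirm each carrier by junction PCR on its selfed seed.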